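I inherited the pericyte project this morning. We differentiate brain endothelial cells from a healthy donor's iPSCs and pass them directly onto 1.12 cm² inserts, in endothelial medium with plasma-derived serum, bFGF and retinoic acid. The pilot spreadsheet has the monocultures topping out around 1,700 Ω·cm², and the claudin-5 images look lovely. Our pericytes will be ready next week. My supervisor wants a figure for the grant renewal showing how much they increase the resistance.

My first thought is to repeat the pilot with pericytes underneath, but that seeding medium has no ROCK inhibitor. Fresh cells benefit from it just as thawed ones do. Without it I could lose half my baseline to plating stress, watch the pericytes win it back, and claim a doubling. Good claudin-5 staining and a reading above 1,500 Ω·cm² don't reassure me, because a weakened sheet can manage both.

So the essential change is **10 µM Y-27632 for the first 24 hours**. I'll lift the cells with Accutase for 15–20 minutes, pool them, and add the drug to the portion for the main comparison. The rest will go without. Each portion gets filters with and without pericytes, making four groups.

I'll seed on collagen IV/fibronectin at one density throughout. The next day I'll replace the medium above and below with drug-free endothelial medium, and only afterward set the inserts over pericytes, about one for every five endothelial cells. That keeps the drug away from them. They stay on the well floor, since sharing the seeding surface would wreck the seal. Everything stays in endothelial medium, as the barrier won't last in theirs.

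Duplicates mean eight filters plus blanks per differentiation, and I need at least three differentiations. I'll read daily for a week and calculate (sample ohms − blank ohms) × 1.12 cm². The figure will show absolute peaks and curves scaled to each batch's monoculture peak.

If pericytes only lift untreated cells to about the treated monoculture level, I'll write "rescue" and could follow up with pericyte-conditioned endothelial medium on untreated cells. If they beat a high, lasting treated control, I can write "enhancement." Support for all this is narrow and our donor may differ, which is why I want all four groups. Either way, my claim will cover only paracellular tightness.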